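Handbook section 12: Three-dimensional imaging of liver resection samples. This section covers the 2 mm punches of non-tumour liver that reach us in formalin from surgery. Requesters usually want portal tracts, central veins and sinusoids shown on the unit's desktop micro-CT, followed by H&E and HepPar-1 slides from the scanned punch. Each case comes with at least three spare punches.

Contrast in unstained tissue comes from density steps, and protein's step against air is roughly triple that against wax.

1. Pilot a narrow, unstained paraffin core with a long scan, drift correction and phase retrieval, because this can resolve cells that routine scans miss.
2. Compare the slices with that core's stained sections, since laboratories' results are mixed and liver can be difficult. Keep paraffin if it shows enough.
3. Otherwise, acidify a fixed punch with acetic acid, then wash in PBS followed by ultrapure water to remove salts. Omit eosin, as heavy staining restricts later analyses.
4. Dehydrate in ethanol, snap-freeze and freeze-dry to constant mass in an ethanol-tolerant machine, so that air fills the sinusoids.
5. Measure the punch before and after drying. Architecture largely persists, but volume can fall to about 30%, or two-thirds of the length.
6. Scan it rigidly mounted in a dry, closed, thin-walled holder. Exclude glue and wax, since filled pores lose contrast.
7. Rehydrate, embed in paraffin and perform H&E and immunostaining. Supporting evidence is limited, so check each stain against a conventionally processed neighbour.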